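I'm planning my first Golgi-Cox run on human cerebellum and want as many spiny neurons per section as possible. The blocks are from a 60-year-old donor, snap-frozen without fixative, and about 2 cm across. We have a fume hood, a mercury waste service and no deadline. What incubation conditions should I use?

Best answer: Toxic reagents are what most people ask about, but your hood and waste service provide for those, with normal protective equipment.

Think instead about how long the specimen stays capable of changing. Until a sample is stabilised, its own activity keeps using up the thing you want to count. Clinical labs meet this when citrated blood waits on a mixer: platelets stick together, and a healthy person can appear short of them.

In your blocks, the activity is enzymatic self-digestion after thawing. A standard warm incubation would waste most of your stainable neurons, and you might blame the donor or the reagents.

Because unfixed frozen brain decays during warm impregnation, stain it in an ice-water bath. Expect roughly four times as many neurons as at room temperature. Thaw only enough to cut 3 mm slabs, immerse them immediately in chilled solution, and keep them dark with the ice topped up. Replace the solution on days 1, 8, 15, 22 and 28, and stop on day 30. You will give up a little dendritic length and gain many more spines.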